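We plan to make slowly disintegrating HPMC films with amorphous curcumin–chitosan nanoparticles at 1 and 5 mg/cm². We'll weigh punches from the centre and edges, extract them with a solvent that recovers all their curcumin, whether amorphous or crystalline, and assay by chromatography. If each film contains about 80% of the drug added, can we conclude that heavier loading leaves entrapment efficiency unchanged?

Your films are the kind in which a larger load can release less drug, probably because curcumin precipitates within the wet gel. That may well happen when yours meet saliva, and it would mislead anyone who estimated content from what came out.

But precipitation changes the drug's form without changing how much is there. Your extraction recovers either form, so the effect cannot alter this answer.

Yes, you could draw that conclusion, within your replicate error. Divide recovered curcumin by the amount added for the same area, average across punches, and compare the two loadings. Report the result as entrapment efficiency, with no change to your method.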